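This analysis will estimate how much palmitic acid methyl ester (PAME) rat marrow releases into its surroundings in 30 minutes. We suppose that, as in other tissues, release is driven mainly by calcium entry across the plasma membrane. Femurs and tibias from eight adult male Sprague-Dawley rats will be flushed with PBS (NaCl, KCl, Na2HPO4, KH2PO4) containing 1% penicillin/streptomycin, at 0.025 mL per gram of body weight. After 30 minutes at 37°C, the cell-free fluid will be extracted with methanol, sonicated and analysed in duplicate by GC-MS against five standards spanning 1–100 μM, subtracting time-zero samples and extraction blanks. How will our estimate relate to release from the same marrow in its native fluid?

Calcium enters cells down a steep gradient, from roughly 1.2 mM free calcium outside to about 100 nM in the cytosol. Release driven by that entry depends on the surrounding fluid supplying calcium, and the PBS specified here contains none.

The marrow will bring a little calcium with it, so we should consider whether that is enough. A 300 g rat is flushed with 7.5 mL. If its marrow carries roughly 0.05–0.1 mL of extracellular fluid, dilution leaves around 10–20 μM calcium, about a hundredth of the native level. Bone fragments might add some, but cannot be relied on to restore it. Calcium influx will therefore fall sharply throughout the incubation. Internal stores could support some brief release, but by our assumption they are not the main driver.

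The analytical controls do not repair this. Time-zero subtraction removes PAME already present, extraction blanks remove contamination, and the standards ensure that we correctly measure what is in the tube. All eight preparations share the calcium shortage, so they could agree closely and still all be low. PBS also lacks glucose and the albumin and lipoproteins that carry poorly soluble lipids away from cells, which would tend to lower the yield further.

Our estimate should therefore fall below release in native fluid, probably substantially, although the factor cannot be predicted. Values may drop below the 1 μM standard, and that would not mean that marrow releases little PAME in the animal.

We will instead use a physiological salt solution containing glucose and about 1.2 mM free calcium, with fatty-acid-free albumin and matching blanks. Marrow from the opposite leg of each rat will go into the same solution without calcium. The calcium-containing arm will provide our estimate, and the paired difference will show how much release depends on external calcium.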